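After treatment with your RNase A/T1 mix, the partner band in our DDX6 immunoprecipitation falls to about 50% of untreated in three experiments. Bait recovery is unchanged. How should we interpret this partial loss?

A reproducible 50% loss with unchanged bait most likely means that part of the association depends on RNA. This is plausible for DDX6, which binds several partners directly while also sharing mRNAs with them. The remaining half is RNase-resistant under your conditions, but that does not establish direct binding.

There are three explanations worth separating:

- Protein contacts hold the remainder together, in which case the signal will plateau as digestion increases.
- Digestion is incomplete. Bound proteins shield RNA, and A/T1 cuts poly(A) poorly, which matters especially for partners linked through PABPC1.
- Some signal is background, so subtract whatever appears in an RNase-treated IgG control.

Next time, split one washed IP into mock, usual dose, fivefold dose and Benzonase treatments. For Benzonase, try 250 U/mL with 2 mM MgCl2 and no EDTA. Incubate all four for 30 minutes at room temperature, wash, and quantify partner relative to DDX6. Check digestion by extracting RNA from a portion of each, and keep the supernatants to confirm that the partner is released intact.

A plateau can also mean protected RNA, since some tightly packed mRNPs may resist digestion until salt loosens them. To check whether yours do, digest lysate with 100 µg/mL RNase A at 150, 450 and 600 mM NaCl before the IP, each with a no-RNase control. Greater RNase-dependent loss at high salt suggests a protected RNA bridge, while loss with salt alone says nothing about RNA.

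If the signal stays near 50% of its matched control and above background, report the association as partially RNase-sensitive. If digestion removes it, it is largely RNA-dependent. To show direct binding, you would need purified proteins, ideally supported by an interface mutant.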